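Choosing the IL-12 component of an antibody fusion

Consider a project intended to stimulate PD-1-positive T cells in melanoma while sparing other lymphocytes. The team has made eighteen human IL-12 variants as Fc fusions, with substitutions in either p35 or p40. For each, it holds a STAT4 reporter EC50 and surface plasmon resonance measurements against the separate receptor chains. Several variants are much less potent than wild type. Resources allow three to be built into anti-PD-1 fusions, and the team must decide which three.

Such data arise from two simplified views of receptor engagement. The reporter compresses everything between first contact and transcription into one number, while the sensor presents one chain in isolation. Neither reveals whether a variant still binds a cell carrying the complete receptor, and that property should drive the choice.

In the working model, p40 captures the cell through IL-12Rβ1, and p35 then recruits IL-12Rβ2. A p35 variant can therefore lose around a hundredfold in potency while remaining well tethered. A second tether offers it almost nothing, and its retained binding may divert drug to other cells. A variant defective in capture lacks exactly what an antibody supplies.

Begin by measuring cell binding through the shared Fc, without the targeting antibody. Run flow titrations on cells bearing both chains, from about 10 pM to 1 µM, ensuring that wild type saturates. Subtract receptor-negative background and repeat on activated T cells. Choose variants with severely impaired binding that still signal at high doses, looking first among the p40 designs. Use the sensor data only to locate each defect.

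Next, pair each anti-PD-1 fusion with an irrelevant-antibody counterpart. Titrate both on PD-1-positive and PD-1-negative reporters, spanning the potencies of wild type and the untargeted variant, and compute:

Rescue = EC50(control fusion) / EC50(targeted fusion)

A value near one means no benefit. True rescue requires PD-1 and declines with increasing free blocking antibody.

Then establish action in cis, meaning on the anchoring cell. Treat an equal mixture of dye-labeled PD-1-positive and unlabeled PD-1-knockout activated T cells for 30 minutes. Targeting should raise phospho-STAT4 over control only in the labeled population. Finally, use saturating antibodies and calibration beads to compare antigen-to-receptor ratios on reporters and tumor-infiltrating T cells, because reporters may overexpress both proteins.

The model is inferred from few designs, and milder p35 substitutions may behave differently. Cell binding sets priorities, but rescue must always be measured.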